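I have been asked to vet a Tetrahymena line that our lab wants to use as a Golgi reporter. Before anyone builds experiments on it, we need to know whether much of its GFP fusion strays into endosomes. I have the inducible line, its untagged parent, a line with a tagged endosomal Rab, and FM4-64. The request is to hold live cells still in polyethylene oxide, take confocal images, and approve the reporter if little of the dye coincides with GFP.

We are hoping for a low score, and the mount could hand me one. Immobilized Tetrahymena can develop apparent multivesicular phagosomes that collect FM4-64, increasingly as the slide ages and especially in polyethylene oxide (PEO). If these lack GFP and hold a fraction f of the measured dye, its overlap score is multiplied by 1 − f. Photographing every still, healthy-looking cell could therefore get a poor reporter approved. Above all, I need to choose cells with few or none of these bodies.

I will induce just enough to see the pattern and reduce food vacuole autofluorescence with two hours in 0.2% yeast extract plus 0.003% iron EDTA. After five minutes in 5 µM FM4-64, I will pellet, resuspend, and mix 1:1 with 6% PEO (900 kDa) just before mounting.

My first slide is for watching. I am looking for phagosome-sized, stained bodies with smaller vesicles inside, as distinct from ordinary food vacuoles or the usual posterior endosome clumps. From that slide I will fix my rejection rule and retire later mounts before affected cells become common. The Rab control should colocalize within ten minutes, so I can start early and remount often.

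With GFP hidden, I will focus through each candidate in the dye channel, logging rejections and slide age. Affected cells get dropped whole, since their other trafficking may be disturbed too.

For the keepers, I will record both colors simultaneously in single planes and threshold each separately for bright structures. Each channel's score is its summed intensity where the masks intersect, divided by its summed intensity within its own mask.

The artifact has only been described qualitatively, so I will plot scores and rejection rates against slide age. Any drift calls for comparing fresh and old mounts at equal times after labeling. I will also compare rejections across all three lines. Bodies present from the outset only in the reporter could be a real phenotype and belong in my report.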